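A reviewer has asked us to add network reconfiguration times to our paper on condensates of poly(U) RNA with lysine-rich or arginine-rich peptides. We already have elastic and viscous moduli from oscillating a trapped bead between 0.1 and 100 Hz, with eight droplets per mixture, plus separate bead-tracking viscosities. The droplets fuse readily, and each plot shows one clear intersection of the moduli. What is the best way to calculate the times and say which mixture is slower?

Give the reviewer the slow time from a two-component Maxwell fit. One clear intersection does not establish that there is only one relaxation mode.

With two modes, the inverse crossover frequency lies between the fast conformational time τ₀ and the network time τ₁. It approximates τ₁ only if the corresponding viscosity ratio η₀/η₁ is well under 0.25. Above roughly that value it is closer to τ₀, and can fall short by severalfold to more than tenfold. Should your mixtures lie on opposite sides of that threshold, their apparent order could flip. How often this happens in condensates is uncertain, so let your fitted ratios tell you.

1. Multiply your frequencies by 2π to obtain ω.
2. Write the model as G′ = η₀τ₀ω²/[1 + (ωτ₀)²] + η₁τ₁ω²/[1 + (ωτ₁)²] and G″ = η₀ω/[1 + (ωτ₀)²] + η₁ω/[1 + (ωτ₁)²].
3. Minimize the combined squared log residuals of both moduli, keeping all four parameters nonnegative and τ₀ below τ₁. Repeat from widely spaced guesses.
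4. Refit with τ₀ fixed at zero, and again with one mode. Retain the simplest version supported by the residuals and an information criterion such as AIC.
5. Resample droplets with replacement and refit to get intervals. The standard error of τ₁ can approach half its value.
6. Make sure 1/τ₁ lies within your window of about 0.6 to 600 rad/s. Collect lower frequencies if τ₁ is poorly constrained.
7. Compare η₀ + η₁ with the low-frequency plateau of G″/ω, which it should match, and with your bead-tracking viscosity, which should be similar.
8. Tabulate τ₁, τ₀ and η₀/η₁. Call one mixture slower only if the difference in τ₁ exceeds the uncertainty.

In your response, explain that the molecular assignment of the modes comes from transient network theory and was not directly observed.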